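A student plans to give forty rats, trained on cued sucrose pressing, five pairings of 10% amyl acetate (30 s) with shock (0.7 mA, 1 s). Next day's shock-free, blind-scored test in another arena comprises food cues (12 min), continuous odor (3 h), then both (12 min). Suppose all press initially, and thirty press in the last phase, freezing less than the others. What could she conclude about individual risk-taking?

Pressing counts as risk-taking only if the rat still detects the odor and still expects it to bring shock when the food cue arrives. Initial pressing shows that every animal can perform the task and wants sucrose, but establishes neither condition three hours later.

The first difficulty is sensory. Continuous odor produces adaptation and central habituation, typically within minutes. Amyl acetate at 10% is strong and may remain detectable, but after three hours it is likely to be a faint background, quite unlike the distinct 30-second presentation that predicted shock. It need only lose salience for pressing to return.

The second is extinction. Training supplied 150 seconds of odor in total, whereas the test supplies 72 times that amount without shock, in a different arena, before the choice is measured. Five pairings at 0.7 mA should produce substantial fear, but this is ample exposure to weaken it, and rats differ in how quickly that happens. Either process could plausibly account for most of the thirty pressers. Their lower freezing does not resolve the matter, since a rat that no longer notices or fears the odor would also freeze less, and freezing physically competes with pressing.

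She could conclude only that thirty of forty rats resumed reward seeking after prolonged, unreinforced odor exposure. The likeliest reading is that the odor had lost much of its force as a threat, so the split cannot identify risk-takers and risk-avoiders. To measure conflict, she should replace the three-hour exposure with a few brief odor presentations overlapping the food cues, clearing the air between them. Interleaved food-only and odor-only trials would show whether motivation and fear persist in each rat. Animals that press during the combined cues while still showing fear of the odor alone would be credible candidates for greater risk-taking.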